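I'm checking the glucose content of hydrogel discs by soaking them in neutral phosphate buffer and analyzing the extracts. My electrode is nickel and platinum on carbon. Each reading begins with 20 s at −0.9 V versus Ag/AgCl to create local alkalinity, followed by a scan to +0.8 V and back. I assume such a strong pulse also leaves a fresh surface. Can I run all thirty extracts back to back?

Allow an extra minute per extract, because sensitivity slips despite that pulse. When each scan ends, apply −0.2 V for 60 s in the undisturbed extract, then load the next one.

Nickel does the sensing here, and this mild potential is thought to free bound gluconate before the strong pulse can make it react further. Avoid platinum-style oxidative cleaning, as even 0 to +0.2 V harms reuse.

The optimum is not well established. Test nearby holds against none on separate electrodes, watching for falling raw currents in your most concentrated standard.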